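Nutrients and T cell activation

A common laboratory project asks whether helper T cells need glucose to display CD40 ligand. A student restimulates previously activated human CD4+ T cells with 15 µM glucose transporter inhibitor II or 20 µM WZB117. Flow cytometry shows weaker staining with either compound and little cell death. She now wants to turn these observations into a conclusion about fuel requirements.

Measure respiration alongside glycolysis across inhibitor doses before interpreting the staining. Living cells can have impaired respiration, and two drugs can share that side effect. WZB117 can reduce oxygen consumption from 1 µM, although stopping glycolysis takes roughly a hundred times more. Inhibitor II can reduce it at about half its fully blocking dose.

Record baseline oxygen consumption (OCR) and acidification (ECAR) in glucose-free medium containing glutamine. Give separate wells vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug for 25 minutes. With glucose absent, falling OCR cannot reflect blocked import. Add glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L to verify that the ECAR rise is glycolytic.

Inhibition equals 1 − (ECAR rise with drug/ECAR rise with vehicle). Retained respiration equals pre-glucose OCR over baseline, divided by the corresponding vehicle ratio. Require strong inhibition with respiration and viability within vehicle variation across donors. There may be no such dose, in which case use glucose withdrawal and add-back.

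These thresholds rest on sparse evidence and laboratories disagree, so verify them with your medium and exposure time.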